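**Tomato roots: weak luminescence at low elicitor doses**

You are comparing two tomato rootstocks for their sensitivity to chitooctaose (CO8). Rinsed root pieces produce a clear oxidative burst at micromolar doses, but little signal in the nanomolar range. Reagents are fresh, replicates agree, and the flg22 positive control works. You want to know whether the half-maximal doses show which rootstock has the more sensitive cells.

The telling detail is that a long chitin oligomer sits unprotected in a small volume with living roots.

**Likely cause.** Root chitinases cut CO8 into weaker elicitors. Medicago roots can remove about half in 10 minutes. Tomato's rate needs checking, but a rootstock that digests CO8 faster could look less sensitive. Rinsing is unreliable because tissue retains enzymes and secretes more.

**Remedy**

1. Leave 5 mm segments overnight in 200 µL water per well.
2. Exchange the water for the chitinase inhibitor acetazolamide at 1 mM, and wait 30 minutes. Treat parallel wells with solvent only. Aim for 0.1% DMSO throughout, and confirm that the inhibitor dissolves.
3. Replace the liquid with 200 µL containing CO8, 10 µg/mL horseradish peroxidase and 20 µM luminol. **Keep 1 mM acetazolamide in the inhibitor wells**, because this is when digestion happens.
4. Cover roughly 0.1 nM to 10 µM CO8 in both series, extending the range if a plateau is missing. Read immediately for about 40 minutes.
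5. Subtract each series' own CO8-free blank. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with separate maxima.

**Verification.** Follow CO8 in timed samples from both series by MALDI-TOF mass spectrometry, using a 2,5-dihydroxybenzoic acid matrix, and inspect the stock for shorter oligomers. Acetazolamide also inhibits carbonic anhydrases, so match pH and test it on the flg22 response and on peroxide luminescence without tissue. A change in either suggests additional effects.

**Interpretation.** Report both EC50 values for each rootstock. The protected value should lie closer to cellular sensitivity, although protection is partial and the size of any shift is not established. Drop the inhibitor if loss proves negligible, or if you want the natural response with digestion included.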